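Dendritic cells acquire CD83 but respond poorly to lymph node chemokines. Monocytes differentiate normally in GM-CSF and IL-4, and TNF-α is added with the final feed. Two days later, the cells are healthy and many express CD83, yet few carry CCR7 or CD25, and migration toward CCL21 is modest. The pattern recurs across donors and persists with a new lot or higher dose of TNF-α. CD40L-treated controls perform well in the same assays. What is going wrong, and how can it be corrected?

Most likely, IL-4 is still present and is opposing TNF-α, leaving CD83-positive cells with little CCR7 or CD25. CD40L-induced CCR7 largely escapes this, and those controls show that the cells and assays work.

Wash the immature cells two or three times, since even 1 ng/mL IL-4 can lower CCR7. Mature for 48 hours in fresh medium with 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4.

The gain varies, so confirm by splitting each donor's cells between TNF-α with and without IL-4, then comparing CCR7 staining at 37°C and migration against each condition's medium-only control.

If migration stays weak, add 1 µg/mL prostaglandin E2 alongside TNF-α, ideally with IL-1β and IL-6 at about 10 ng/mL each. PGE2 promotes CCR7, CD25 and chemotaxis, but is unstable in medium, so dilute it freshly from frozen stock.

PGE2 suppresses IL-12p70, so when that cytokine matters, use CD40L with IFN-γ instead and recheck migration.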